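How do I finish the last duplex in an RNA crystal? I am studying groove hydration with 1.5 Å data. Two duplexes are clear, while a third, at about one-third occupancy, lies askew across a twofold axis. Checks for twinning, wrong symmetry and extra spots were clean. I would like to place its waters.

Lowering the contour leaves that duplex mixed with its mate. Instead, triple an axis that permits clash-free packing in your space group, with three copies of each ordered duplex and one weak duplex, all fully occupied. Reindex, using (3h, k, l) for a. Crucially, extend your free-R flags to unmeasured reflections, so REFMAC5 fills them in and separates the densities. Rebuild, keeping translated copies identical. Collapse to the true cell, with that duplex and its waters at 0.33, and refine before depositing. This is model-biased and barely tested, so check geometry, final R-free and difference density.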